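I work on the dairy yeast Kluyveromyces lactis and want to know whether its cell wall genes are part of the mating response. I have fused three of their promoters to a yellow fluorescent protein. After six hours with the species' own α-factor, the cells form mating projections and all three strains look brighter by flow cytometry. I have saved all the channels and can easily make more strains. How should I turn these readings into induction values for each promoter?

Start by finding out how much an unregulated reporter brightens. In sensitized Saccharomyces cerevisiae, pheromone can yield some three to four times as much reporter per cell even with constitutive promoters. That rise tracks dose, needs Ste12, and survives loss of FAR1, so it is easily mistaken for induction. I don't know whether it carries over to K. lactis, but your projections are a reason to check.

Put the same fluorescent protein under two constitutive promoters, such as that of PGK1, matching locus and background. Repeat the treatment with these and the unlabeled parent, keeping cells with projections inside your gates. For each condition, subtract the parent's fluorescence and divide by side scatter on a linear scale. Your corrected induction is the treated value over the untreated value, provided the controls come out close to one.

Also divide each raw fold change by the controls' raw fold change, carrying both uncertainties. Report the raw figures too, and follow up any clear departure from one with transcript measurements.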